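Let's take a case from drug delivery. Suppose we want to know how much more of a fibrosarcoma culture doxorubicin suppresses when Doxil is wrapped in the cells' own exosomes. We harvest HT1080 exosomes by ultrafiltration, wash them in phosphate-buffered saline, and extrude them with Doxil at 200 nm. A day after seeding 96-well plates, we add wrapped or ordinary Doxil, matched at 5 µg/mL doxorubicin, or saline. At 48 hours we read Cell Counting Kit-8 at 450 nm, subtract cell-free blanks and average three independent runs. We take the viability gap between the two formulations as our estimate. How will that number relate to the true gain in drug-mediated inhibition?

The assay reports metabolic activity, so any effect of the carrier itself enters the gap alongside the drug's effect. Toxic exosomes would inflate the estimate, but they would have to suppress a substantial share of the culture unaided. That is unlikely for saline-washed vesicles from the same cells, prepared without solvents or precipitation polymers. Growth stimulation would bias the estimate downwards, but should also be small over 48 hours in cells already exposed to their own vesicles and now receiving doxorubicin. A well containing exosomes alone would check both directions.

Extrusion might also release some doxorubicin, which acts faster than the encapsulated drug. However, Doxil particles are roughly half the pore diameter and hold most of their drug as a precipitate, so extensive loss is not expected. Any extra killing would still be drug-mediated, although attributing it specifically to exosome targeting would require a leakage check.

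The viability gap should therefore approximate the true gain in drug-mediated inhibition, with no substantial bias expected in either direction. It is best expressed in percentage points of the saline control and applies to this dose and 48-hour exposure.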